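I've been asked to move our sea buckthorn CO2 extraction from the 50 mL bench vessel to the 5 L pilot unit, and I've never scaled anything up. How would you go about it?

Keep the bench pressure, temperature, particle size and moisture, and scale the CO2 flow with the mass of feed. That preserves the kilograms of CO2 per kilogram of material and should give a similar run time.

1. Record a bench curve of yield against CO2 used per gram of feed, weighing fractions every 15 to 30 minutes.

2. Load the pilot to the same packing density. For example, 20 g at 4 g/min becomes 2 kg at 400 g/min. If the pump, chiller or separator cannot manage that, lower the flow and run proportionally longer.

3. Use the same feed lot, ideally below 10% moisture and around 0.5 mm. Pack evenly and limit fines, since larger beds channel and compact more readily.

4. Start the separator near 50 to 60 bar and 40 °C, and keep the outlet valve heated, because pulp oil can solidify in cold lines.

5. Have a trained operator take you through leak testing and depressurizing, with outside venting and a CO2 alarm.

6. Collect fractions and overlay the pilot and bench curves. If yield is low, check for oil held in the lines, then inspect the bed. Oily patches indicate channelling and call for repacking, while a uniformly oily bed needs more time.

Set aside material for three runs, as the first often reads low while oil coats the pipework.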